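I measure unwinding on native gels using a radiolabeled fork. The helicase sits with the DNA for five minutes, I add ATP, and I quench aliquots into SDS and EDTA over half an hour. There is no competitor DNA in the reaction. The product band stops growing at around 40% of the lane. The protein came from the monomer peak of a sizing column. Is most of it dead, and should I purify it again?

Best answer: Run one more gel before returning to the column. The endpoint can depend on which partner the helicase meets first, whether you read it by bands or by fluorescence. Loading it onto DNA before it sees ATP can cost about half the product. Monomers are susceptible too, so a fresh batch could stall at the same place.

Set up two tubes. Treat one as you do now. In the other, hold the protein with ATP and magnesium for the same five minutes, then add the fork at time zero. Both must end up with identical concentrations and temperature, and 2 mM ATP with 10 mM magnesium is a sensible start. Quench at matching times and plot product counts divided by product plus substrate counts. Compare the final levels and how quickly they are reached.

Support for this effect comes from just one enzyme, so let your gel decide. Verify any improvement is absent with an ATPase-dead mutant, and state the order with each yield. Matching curves would send you on to inactive protein, reannealing or exhausted ATP.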